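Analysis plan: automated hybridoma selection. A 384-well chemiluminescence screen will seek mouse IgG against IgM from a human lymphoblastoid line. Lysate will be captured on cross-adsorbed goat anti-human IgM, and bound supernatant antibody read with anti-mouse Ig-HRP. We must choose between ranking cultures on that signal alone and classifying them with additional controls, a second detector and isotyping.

We will use the second approach, because IgM secretors score in this sandwich regardless of specificity or adsorption. Irrelevant mouse IgM and IgG will be run at supernatant-like concentrations, with and without lysate. A positive IgM will trigger parallel protein G-HRP detection, using F(ab')2 capture to prevent binding to the coat. This eliminates all IgM signals, even specific ones. Anti-mouse Ig readings will be retained for their broader subclass coverage. Hits from either assay will be isotyped and retested without lysate, and lysate-dependent IgGs will enter specificity testing.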